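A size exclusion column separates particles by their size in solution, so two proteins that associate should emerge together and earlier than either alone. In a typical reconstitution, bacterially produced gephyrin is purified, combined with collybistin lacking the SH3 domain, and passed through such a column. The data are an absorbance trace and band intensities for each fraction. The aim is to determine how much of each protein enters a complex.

Start with what reaches the detector. For simple binding, the occupied fraction of gephyrin sites is C/(Kd + C), where C is the free collybistin concentration. The column dilutes the sample and separates free collybistin from gephyrin, so C falls and short-lived complexes disappear. A complex peak therefore requires both assembly and survival.

Deleting SH3 relieves collybistin's autoinhibition but leaves gephyrin unchanged. Stable assembly appears to require dimerized E domains, and gephyrin trimers suppress that dimerization. Pooling only trimers thus selects material whose mixture with collybistin looks like the sum of two separate runs. Higher oligomers escape this limitation, and brain lipids allow trimers to assemble too. Two variables govern the signal, so the experiment needs four mixtures.

1. Preserve the first variable by collecting trimers (apparently 315 kDa) and higher oligomers (about 1.2 MDa) separately.
2. Supply the second by dissolving dried Folch fraction I in buffer containing 1% dodecyl maltoside.
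3. Give each pool collybistin, with or without lipid, using about 17 µM of each. Incubate on ice for 30 minutes and centrifuge.
4. Separate on Superose 6 in reducing Tris at pH 7.5 with 150 mM NaCl, including 0.01% detergent for micelle samples.
5. Compare void heights, and calculate V/(V + G + B) for each protein, where V, G and B are its band intensities in the void, free gephyrin and free collybistin fractions.
6. Exclude other sources of early elution. Run each protein alone with micelles, confirm that detergent alone gives no enhancement, and check folding by receptor-loop binding.

Expect no detectable complex from trimers in buffer, broadly similar amounts with either higher oligomers or lipid, and the most with both. Support for this ordering is limited, so repeat it with independent preparations. Because the void does not resolve sizes, an apparent mass above 5 MDa establishes neither true mass nor stoichiometry.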